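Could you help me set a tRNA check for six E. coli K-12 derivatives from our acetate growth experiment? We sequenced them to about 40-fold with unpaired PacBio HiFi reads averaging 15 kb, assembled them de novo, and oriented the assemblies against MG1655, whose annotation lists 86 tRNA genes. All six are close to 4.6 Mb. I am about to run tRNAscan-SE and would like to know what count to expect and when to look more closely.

Expect essentially the full reference count. The target has to be lowered when reads are only a few hundred bases long and unpaired, because tandem tRNA arrays and rRNA operons then break contigs and can drop out whole, taking about half the genes with them. Your reads average 15 kb. They span both the arrays and the roughly 5 kb operons, with unique sequence on either side, so that cause is absent and the ordinary comparison applies.

First, run tRNAscan-SE on MG1655 with the version and settings you will use for your strains. Take that result as the baseline, since it may differ slightly from the annotated 86. Next, scan the six assemblies and compare both the totals and the counts for each anticodon. Finally, align any assembly that differs to the reference and inspect the reads crossing the affected locus.

If the reads support the difference, treat it as a real change in the strain. If they contradict it, correct the assembly. A count far below the baseline should fail your check.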